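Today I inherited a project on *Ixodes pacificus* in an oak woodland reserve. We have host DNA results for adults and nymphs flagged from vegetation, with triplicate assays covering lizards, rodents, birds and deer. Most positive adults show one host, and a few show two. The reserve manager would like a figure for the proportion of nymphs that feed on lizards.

I could quote the lizard share in adults, but that would assume every signal came from the latest meal. Larval host DNA can outlast two molts, and in laboratory-fed *Ixodes ricinus* it can show up about as often as nymphal host DNA. A lizard-only adult might have fed on a lizard as a larva, with its second meal going undetected.

I will therefore report adults as "larval or nymphal meal, stage unresolved," keeping both hosts when blanks are clean and cross-reaction is excluded. The flagged nymphs will give me larval hosts.

Counting each host once per tick, I will divide lizard detections by all detections in adults (A) and in nymphs (L). Assuming comparable cohorts and detectability, the nymphal share is roughly (A − fL)/(1 − f). I will vary f, the larval fraction of adult detections, widely, exclude negative shares and report only what holds throughout. Firm identification needs nymphs collected from animals.

Carryover evidence is sparse and laboratories disagree, so I should check this species using adults with known feeding histories.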